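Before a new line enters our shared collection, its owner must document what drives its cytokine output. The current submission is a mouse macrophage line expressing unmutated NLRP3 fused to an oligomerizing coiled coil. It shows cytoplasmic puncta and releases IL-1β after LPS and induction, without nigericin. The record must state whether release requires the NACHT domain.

The usual test is MCC950 alone, but scaffold-clustered NLRP3 can resist even pretreatment while still using NACHT, probably because clustering loosens its closed conformation. Evidence is limited, so check each line.

1. Titrate oridonin (0.5–2.5 µM) and CY-09 (1.5–6 µM) too, because differently acting inhibitors should still work.
2. Retain only doses that spare a trimerized pyrin domain, to exclude effects outside NACHT.
3. Mutate the fusion's Walker A motif, to test its need for ATP binding.
4. Record NACHT dependence if these drugs and the mutation suppress release, whatever MCC950 does.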